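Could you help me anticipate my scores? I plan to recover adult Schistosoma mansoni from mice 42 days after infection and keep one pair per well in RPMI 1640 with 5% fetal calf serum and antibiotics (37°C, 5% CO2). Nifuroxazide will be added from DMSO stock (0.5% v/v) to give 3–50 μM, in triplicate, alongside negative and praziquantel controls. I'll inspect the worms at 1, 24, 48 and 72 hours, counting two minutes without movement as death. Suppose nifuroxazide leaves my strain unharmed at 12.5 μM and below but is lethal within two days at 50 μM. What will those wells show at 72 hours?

At 72 hours, all three pairs at 50 μM should be motionless and scored as dead, as they were by 48 hours, and will probably look opaque and contracted. Worms at 12.5 μM and below should be alive and moving like the negative controls, while those given a lethal praziquantel dose will be dead. Your assumptions don't fix the outcome at intermediate doses such as 25 μM.

Could DMSO contribute to the killing? Adult schistosomes tolerate 0.5% well for three days in this medium, and the harmless low doses contain just as much solvent as the lethal one. The difference between those wells therefore reflects nifuroxazide.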